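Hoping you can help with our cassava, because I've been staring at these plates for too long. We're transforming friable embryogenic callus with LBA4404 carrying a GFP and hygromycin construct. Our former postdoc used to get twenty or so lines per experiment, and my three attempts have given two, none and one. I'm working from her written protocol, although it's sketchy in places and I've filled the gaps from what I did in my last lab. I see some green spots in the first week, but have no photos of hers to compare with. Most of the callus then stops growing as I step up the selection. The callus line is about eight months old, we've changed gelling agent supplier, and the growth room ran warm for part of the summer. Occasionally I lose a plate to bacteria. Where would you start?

I'd start by making fresh callus. Eight months is old for cassava FEC, which often loses its ability to transform and regenerate after about six, and the warm spell won't have helped. Induction takes a few months, so begin now and ask whether another lab can spare some young material. Meanwhile, subculture only the fine, pale yellow, friable clumps every two to three weeks.

My next suspect is a gap in the protocol, especially recovery and selection. Send your postdoc exactly what you do and ask her to correct it, including how old her callus was. A typical scheme uses bacteria at an OD600 of about 0.5 with 200 µM acetosyringone, three or four days of co-cultivation at 22 to 24°C, thorough washing, and at least four days on 250 mg/L carbenicillin alone. Hygromycin then rises weekly through roughly 5, 8 and 15 mg/L. Spread the callus thinly on nylon mesh, which makes weekly transfers gentle and helps you keep bacteria down.

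The gelling agent comes third. FEC is fussy about it, so go back to her product if you can, or try Noble agar. Check that the room is holding about 28°C too.

To tell these apart, put uninoculated callus on both gels without antibiotics, and take some through regeneration. Poor growth or few embryos on both points to the callus, while a difference points to the gel. Also grow inoculated callus with and without hygromycin. If it stalls even without, while uninoculated callus thrives, lower the inoculum and lengthen recovery.

Photograph the GFP weekly, because most callus should stop growing on selection and only the fluorescent clumps matter. Very few spots initially suggests poor delivery, so restreak from the glycerol stock. Spots that enlarge and then stall at a step suggest you should hold the lower dose for another week. If the old callus won't regenerate even uninoculated, stop transforming it and wait for the new line.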